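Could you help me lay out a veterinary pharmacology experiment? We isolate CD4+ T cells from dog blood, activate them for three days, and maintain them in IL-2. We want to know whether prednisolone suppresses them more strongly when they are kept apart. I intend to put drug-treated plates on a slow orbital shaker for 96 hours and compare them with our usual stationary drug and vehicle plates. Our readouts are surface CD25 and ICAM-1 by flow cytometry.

Each fluorescence value reflects how much protein a cell displays at harvest, which depends on its culture conditions as well as the drug. In activated primary human CD4+ T cells, gentle agitation can lower both your markers despite added IL-2. If canine cells behave similarly, your layout would credit prednisolone with the shaker's effect. The human evidence is sparse, labs report mixed results, and an orbital shaker may have less effect than a rocker, so you need to test this in dogs.

1. Add shaken vehicle wells. This is the most important change, because it gives the shaken drug wells their own baseline.

2. Activate each dog's cells together, then distribute them among the four conditions in identical plates at the same volume and density. If shaking requires wider wells, run stationary controls in those too.

3. Stain at distribution, 48 hours and 96 hours with antibodies validated for dogs. Record percent positive and intensity across all live single cells. Cells can lose signal and still count as positive, and normal growth does not prove that activation is unchanged.

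4. For each dog and marker, calculate d = log2(shaken vehicle intensity / stationary vehicle intensity). Negative values mean a lowered baseline. There is no established effect size, so choose the number of dogs from the mean and spread of a pilot.

5. Calculate log2(drug / vehicle) once for shaken wells and once for stationary wells. Subtract the stationary value from the shaken value within each dog. A negative difference indicates stronger proportional suppression under shaking.

6. Photograph the wells and use a viability dye to confirm that shaking dispersed clusters without killing cells.

7. If d is negative, describe any altered drug response as a joint effect of agitation, contact and activation state. To examine contact itself, repeat the drug comparison in stationary wells with an antibody that blocks canine LFA-1, alongside an isotype control.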